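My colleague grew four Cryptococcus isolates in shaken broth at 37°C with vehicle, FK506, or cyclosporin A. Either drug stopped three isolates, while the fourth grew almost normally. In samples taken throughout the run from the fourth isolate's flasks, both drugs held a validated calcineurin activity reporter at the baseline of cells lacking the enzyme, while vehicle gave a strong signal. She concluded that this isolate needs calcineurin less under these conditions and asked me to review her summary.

I agreed with her reading. Two drugs can both understate dependence when too little reaches or inhibits the enzyme in a tolerant strain, and deletion then does more damage than treatment. Sensitive relatives would not have excluded that. Her reporter, however, shows that calcineurin was shut down inside the very cells that kept growing. Growth on plates can also flatter a strain that would struggle in liquid, but she already used broth. She can compare each isolate's treated and vehicle growth as usual and submit the summary as written.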